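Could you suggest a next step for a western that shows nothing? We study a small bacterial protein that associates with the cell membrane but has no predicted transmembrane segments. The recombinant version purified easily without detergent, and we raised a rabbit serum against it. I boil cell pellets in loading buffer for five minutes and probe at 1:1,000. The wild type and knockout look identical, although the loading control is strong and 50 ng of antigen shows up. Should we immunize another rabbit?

Your protein associates with the membrane, and every sample you have examined was boiled. Heating in SDS can erase the signal of such a protein even when it is small, globular and soluble. Your loading control may simply tolerate heat, and a generous load of antigen can survive a loss that would hide a faint native band. The evidence for proteins like yours is thin, so test this before ordering serum.

Sonicate both strains on ice with protease inhibitors, since you can no longer depend on boiling for lysis or protection. Add reducing Laemmli buffer and divide each extract in two. Keep one half at room temperature for 10–15 minutes and give the other 5 minutes at 95 °C. Run equal amounts promptly on one gel, with antigen prepared both ways.

Look for a band that the knockout lacks, even at an unexpected size, and use whichever treatment shows it best. If they tie, continue boiling. If neither works, try unboiled membranes and spike antigen into unboiled extract to learn how little your serum can detect.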